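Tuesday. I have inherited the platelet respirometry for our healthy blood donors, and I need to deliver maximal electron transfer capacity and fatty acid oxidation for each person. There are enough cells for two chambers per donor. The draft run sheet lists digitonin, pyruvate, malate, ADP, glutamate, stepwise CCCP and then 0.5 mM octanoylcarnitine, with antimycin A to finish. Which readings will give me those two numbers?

I can't assume that more fuel means more flux. Octanoylcarnitine at this dose can depress uncoupled platelet respiration on these substrates, so my supposed maximum could be too low. I'll leave it out of chamber A, include succinate, and titrate CCCP to the highest plateau. Chamber B stays coupled and gets ADP, 0.1 mM malate, octanoylcarnitine, then cytochrome c. That last rate minus the low-malate rate gives fatty acid oxidation. Evidence for the drop is thin, so I'll try the late injection against vehicle on spare cells.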